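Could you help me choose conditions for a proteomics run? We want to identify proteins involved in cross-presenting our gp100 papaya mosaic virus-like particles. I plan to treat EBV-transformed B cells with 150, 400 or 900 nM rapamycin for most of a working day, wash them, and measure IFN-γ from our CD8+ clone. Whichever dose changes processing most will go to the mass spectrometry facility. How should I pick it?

Expect rapamycin to lower IFN-γ despite washing, even with minimal peptide, which needs no processing. This probably reflects general suppression, so choosing the biggest change could waste your run.

Titrate peptide and particles to similar, subsaturating responses, then run both with vehicle and at all three doses. Divide each response by its own vehicle control and compare the particle and peptide ratios directly. Measure uptake too. Only a difference that uptake cannot explain is a possible processing effect. Send the dose with the clearest such difference, and postpone the proteomics if none qualifies.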